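Tricaine anaesthesia is meant to keep zebrafish embryos still for the microscope. During mild warming, however, it also prevents an hspb11 heat shock reporter from responding, probably by stopping muscle activity. A working reporter then appears unresponsive.

A genetic driver is meant to mark fly neurons so that their shapes can be traced. One can apparently stunt their branches, possibly by toxicity, so that short branches pass for normal anatomy. Both methods leave an effect that gets credited to the specimen.

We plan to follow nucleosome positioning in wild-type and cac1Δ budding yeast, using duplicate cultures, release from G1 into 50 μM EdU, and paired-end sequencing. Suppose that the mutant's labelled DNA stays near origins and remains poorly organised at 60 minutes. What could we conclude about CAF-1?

These cells also carry out the process while exposed to the means of detecting it.

- EdU corresponds to the anaesthetic or driver.
- Restricted replication corresponds to the silent reporter or short branch.
- "Forks need CAF-1 to advance normally" is the tempting misreading.

We could conclude little about untreated cells. For unknown reasons, and on qualitative evidence, EdU that wild type tolerates can provoke checkpoint activation and severe S-phase delay in cac1Δ. Repeat the course without EdU, shifting both strains from heavy-isotope to light medium an hour before release. Recover replicated nucleosomal DNA on CsCl gradients, and check for similar spreading from origins before interpreting its organisation.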